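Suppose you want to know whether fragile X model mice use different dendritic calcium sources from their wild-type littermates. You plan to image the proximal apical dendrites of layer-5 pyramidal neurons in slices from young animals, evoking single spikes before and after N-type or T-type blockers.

**1. Why might a genotype difference in lost signal mislead you?**

The drugs can alter the spike that opens the channels. In normal mice at this site, N-type block removes BK activation, widens the spike and elevates calcium. ML218 plus NNC 55-0396 decreases both calcium and spike height. The genotypes might therefore differ in reshaping even with identical calcium channels.

**2. Which measurements should you add?**

Above all, compare local spike height and width before and after each blocker and vehicle. Do this in both genotypes, since labs studying different dendrites have reached different answers. Also apply 1 μM iberiotoxin locally, then add 1 μM ω-conotoxin-GVIA. A decline from iberiotoxin alone estimates N-type entry during a widened spike, but does nothing to clarify T-type entry.

**3. What belongs in the final comparison?**

Calculate 1 − after/before for calcium. Describe it as an approximate share if selective block reduces calcium without altering the spike in either genotype. If either genotype's spike changes, present drug-sensitive fractions for both.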